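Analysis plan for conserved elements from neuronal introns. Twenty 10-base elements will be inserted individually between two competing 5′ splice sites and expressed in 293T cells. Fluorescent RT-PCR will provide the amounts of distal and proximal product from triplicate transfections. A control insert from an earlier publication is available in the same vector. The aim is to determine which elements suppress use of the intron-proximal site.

Testing against the published insert alone would be conventional, but nominally neutral inserts disagree in this system, and a suppressive control can hide true suppressors.

We will therefore cotest eight unrelated 10-base controls, screened against exonic enhancers, exonic silencers and complete families of conserved intronic motifs of five to seven bases. The outcome will be distal / (distal + proximal). Controls that both match a motif and shift as predicted will be excluded and reported, while unexplained outliers will remain visible. Elements will be compared with the retained controls' mean (t test, p < 0.01), judged against their spread, and compared again with the most suppressive one, which may sacrifice weak hits.

Where an active control contains a conserved intronic motif, that motif is the likely explanation, since most such motifs tested suppress the proximal site. The match may nevertheless be incidental, with uncataloged silencers, junctions or RNA structure responsible. Controls lacking known motifs also deviate, and our design displays the disagreement without identifying its source. We will use the full panel whatever the cause.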